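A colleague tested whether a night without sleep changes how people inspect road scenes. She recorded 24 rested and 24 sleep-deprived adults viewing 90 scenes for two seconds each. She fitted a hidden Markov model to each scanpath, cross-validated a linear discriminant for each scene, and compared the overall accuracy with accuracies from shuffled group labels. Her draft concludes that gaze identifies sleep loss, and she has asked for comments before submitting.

Rerun the complete analysis, beginning with model fitting, under at least ten seeds fixed ahead of time. The draft rests on one random initialization per model, and for recordings this brief, refitting may move overall accuracy by a few percentage points despite the 90 scenes. That can erase a modest effect. Her shuffles all reused the same fits, so even a small p-value says nothing about this variation. Evidence on its size is limited, and the reruns will show how much her software varies.

She should keep the state count and ordering rule unchanged, and perform around 2,000 shuffles of participants' group labels per seed. The shuffled mean belongs near 50%. If it is well above that, she should check whether the groups were scaled separately or held-out data entered preprocessing. Many features worsen such leakage, so one principal component is a sensible start.

The revision should list mean accuracy, median accuracy, empirical chance and p for every seed, calling mixed significance fragile. I would also compare fixation counts and durations, since sleep loss could alter gaze without making it reliably classifiable.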